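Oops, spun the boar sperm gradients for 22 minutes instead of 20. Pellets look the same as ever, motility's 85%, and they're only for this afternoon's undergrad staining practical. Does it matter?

No, it doesn't matter. Two extra minutes at the usual speed is well within what a sperm gradient tolerates, and normal pellets with 85% motility are more than good enough for a staining practical.

Wash and resuspend as usual, then keep them in extender at room temperature, away from ice or the fridge, since boar sperm are sensitive to cold shock. Mix gently before handing out aliquots, and if the students are checking motility too, warm those to 37°C for about ten minutes first.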